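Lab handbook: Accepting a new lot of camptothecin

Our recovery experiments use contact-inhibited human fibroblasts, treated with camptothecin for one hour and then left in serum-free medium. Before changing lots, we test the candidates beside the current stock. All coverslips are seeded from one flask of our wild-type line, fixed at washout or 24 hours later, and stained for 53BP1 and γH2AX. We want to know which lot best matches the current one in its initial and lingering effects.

Use the focus counts for this comparison. Foci can give a false ranking when genotypes differ in how well they mark their breaks, which is why a mutant panel needs neutral comets on every line. Here, cells from one flask receive the same compound, so the marking machinery is common to every sample.

1. Prepare each lot at the same concentration, with the same final amount of solvent. Include vehicle coverslips for both times, because background foci can change during a day without serum.
2. Treat and wash all coverslips on the same schedule. Foci change quickly after washout, so a delay can look like a difference between lots.
3. Stain the set together and image it with fixed settings. Check that individual foci can be resolved, and lower the dose for all lots if they merge, since saturation hides differences in potency.
4. Code the images and count with one threshold. Record dying or uniformly stained nuclei separately, because they cannot be given a meaningful count.
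5. At each time, subtract the vehicle mean from the treated mean to obtain excess foci per nucleus. Divide each candidate's excess at washout by that of the current stock. Give this ratio the most weight, since it most directly reflects the drug's activity.
6. Compare the 24-hour excesses as differences, because ratios become unstable when counts approach background.
7. Repeat on at least three separate days, using one flask for all lots each day. Nuclei on a coverslip share their handling, so the experiment is the unit of replication.
8. Accept the lot closest to the current stock, and treat lots that differ by less than the day-to-day scatter as tied.

Enter the results in the reagent log as foci induction and clearance. This decision needs no additional break assay.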